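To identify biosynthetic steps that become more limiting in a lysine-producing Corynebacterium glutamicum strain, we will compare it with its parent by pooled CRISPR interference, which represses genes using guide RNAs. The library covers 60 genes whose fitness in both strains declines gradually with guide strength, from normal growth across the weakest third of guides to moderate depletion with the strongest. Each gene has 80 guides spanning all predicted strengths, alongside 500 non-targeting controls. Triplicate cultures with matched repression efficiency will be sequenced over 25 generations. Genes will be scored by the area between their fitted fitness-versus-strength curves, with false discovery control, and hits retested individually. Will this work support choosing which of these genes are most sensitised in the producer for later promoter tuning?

The comparison depends on whether the guides sample the range where the two strains could differ. If even weak repression killed the cells, both curves would sit at the floor and the area between them would say little. Here the weakest third of guides allow normal growth and the strongest cause only moderate depletion in both strains. That leaves about 27 guides per gene defining the plateau and 53 describing the decline, so an earlier or steeper fall in the producer should be visible.

Predicted guide strength is imperfect, which makes me wonder about the horizontal axis. However, the same guides go into both strains and repression efficiency is matched, so a misjudged guide is misplaced equally on both curves. That adds scatter without readily creating a strain difference, and fitting across 80 guides in triplicate will average much of it away.

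The producer might also grow more slowly overall, making every gene appear different. But pooled fitness is measured against competitors in the same culture, and 500 non-targeting guides give each strain its own well-defined baseline. Over 25 generations, a guide that reduces growth rate by 5% loses about 1.25 doublings, or more than half its relative abundance. Modest costs should therefore accumulate into measurable changes.

Finally, I consider whether a high score could be an accident of the screen. Testing 60 genes at an uncorrected 5% threshold would give about three false hits even if nothing differed, and metabolites shared within a pool can alter a knockdown's fitness. False discovery control addresses the first, and individual retesting shows whether a hit holds without its neighbours. The stated aim is also limited to sensitivity within this gene set, which is what the curves measure.

Yes, I am fairly confident this work will support choosing the most sensitised genes for later promoter tuning, and I would go ahead as planned.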